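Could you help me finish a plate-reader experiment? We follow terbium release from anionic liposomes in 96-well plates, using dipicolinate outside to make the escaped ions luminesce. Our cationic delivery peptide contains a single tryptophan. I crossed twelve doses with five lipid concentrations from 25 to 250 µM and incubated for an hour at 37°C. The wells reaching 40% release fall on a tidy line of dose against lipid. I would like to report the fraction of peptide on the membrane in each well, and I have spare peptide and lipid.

Measure free peptide from tryptophan spectra of matching, probe-free mixtures across your grid. Terbium release still reports leakage, which may overstate partitioning severalfold despite a tidy line. That tendency is not widely tested, so compare both results.

Excite at 280 nm and subtract liposome blanks. Fit two log-normal bands, fixing one's position and width from a peptide-only standard. Divide that band's amplitude by the standard's and multiply by the standard's concentration to obtain free peptide. The bound fraction is 1 − free/total. Interpolate for the remaining wells, because partitioning can rise and fall along either plate axis.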